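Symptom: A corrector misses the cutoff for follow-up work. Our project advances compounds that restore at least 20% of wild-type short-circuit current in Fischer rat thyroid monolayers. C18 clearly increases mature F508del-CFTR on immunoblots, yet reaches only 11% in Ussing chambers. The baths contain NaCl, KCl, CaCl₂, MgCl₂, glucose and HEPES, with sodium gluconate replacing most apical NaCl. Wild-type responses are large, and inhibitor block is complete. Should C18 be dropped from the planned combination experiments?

Normally one trusts a percentage backed by good controls and applies the cutoff, but these controls cannot detect the effect of a phosphate-free bath. Leaving phosphate out depresses corrector-rescued F508del current and leaves wild-type intact. With lumacaftor, half to three quarters of the current can be lost, and C18 rescue also suffers. A loss that large could reverse this decision.

Suspend the decision and record again.

1. Supply both chambers with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, lowering KCl to compensate for 4.9 mM potassium. Add calcium from its own stock, set pH 7.4 at 37°C, and look for precipitate.
2. Retain the sodium gluconate, because the effect depends on apical sodium.
3. Measure CFTRinh-172-sensitive current, I, in C18, vehicle and wild-type monolayers. Since the supporting evidence is thin, include phosphate-free partners matched for potassium, chloride and pH.
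4. Judge 100 × I(C18)/I(wild-type) in phosphate against the cutoff, showing vehicle too. Check which buffer the cutoff was based on.

File the 11% as a probable underestimate specific to its buffer. Do not multiply it into a pass, because the size of the loss depends on the cells and protocol.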